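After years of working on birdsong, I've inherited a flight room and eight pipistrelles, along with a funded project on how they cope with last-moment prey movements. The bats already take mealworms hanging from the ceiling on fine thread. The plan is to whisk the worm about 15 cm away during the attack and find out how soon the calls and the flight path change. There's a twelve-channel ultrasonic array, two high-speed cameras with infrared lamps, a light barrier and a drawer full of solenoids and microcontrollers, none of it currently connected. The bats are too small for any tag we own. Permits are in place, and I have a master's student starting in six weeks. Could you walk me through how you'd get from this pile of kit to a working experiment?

I'd build everything around one microcontroller: the bat breaks the light barrier, a solenoid jerks the worm, and a shared pulse triggers both cameras and marks the audio. The array and video will give you calls and flight paths without tags.

Spend the first two weeks on the puller. Solenoids usually travel only a centimetre or two, so use a light lever, or have one release an elastic-loaded arm, to get 15 cm. Drive it through a MOSFET with a flyback diode and a separate supply. Box it in foam well away from the worm, and check for ultrasonic noise, since a click could become the real stimulus. Keep the thread short and the worm easy to detach to avoid tangles.

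In weeks three and four, set up recording. Sample audio at 300 kHz or more, with one microphone near the worm for faint buzz calls. Run the cameras frame-locked at about 500 frames per second, with a second of pre-trigger buffer and an infrared sync LED in view. Calibrate with a wand and survey the microphone positions. Take movement onset from video, because the mechanism lags, and correct call times for sound travel, about 2.9 ms per metre.

Use the last fortnight for pilots, flying bats singly. At 2 to 4 m/s, a barrier 50 cm out gives roughly 125 to 250 ms before contact, less the rig's lag. Vary the delay to sample approach and buzz. Randomly mix about half stationary trials, a third pulls and the rest shams with the solenoid firing uncoupled. Appetite may limit you to five to ten trials per bat nightly, so use small worms and track body weight.

Aim eventually for 20 good pulls per bat, scoring when call intervals and heading depart from that bat's controls at the same range, with bat as a random effect. Take one pilot night all the way to latencies before the student arrives, as that is where sync faults show up.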